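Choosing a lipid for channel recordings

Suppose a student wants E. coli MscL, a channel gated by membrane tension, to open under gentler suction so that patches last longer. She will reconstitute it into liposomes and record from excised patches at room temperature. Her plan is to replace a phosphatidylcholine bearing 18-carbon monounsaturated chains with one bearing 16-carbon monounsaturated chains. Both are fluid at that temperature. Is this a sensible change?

It is. MscL becomes flatter as it opens, and in fluid liposomes a thinner bilayer lowers the tension needed to open it.

Reasoning from chain length does fail in nanodiscs, the tiny membrane patches encircled by scaffold protein that are used for structural work. There, the long, saturated lipid DSPC puts E. coli MscL into partly expanded states, while DMPC and DOPC, which ordinarily make thinner membranes, leave it closed. The student's channels, however, will sit in a continuous fluid bilayer with no scaffold, and the pipette will supply the tension. This is the very setting in which shorter lipids are known to help.

She should prepare the liposomes by her normal procedure, form a seal, excise the patch and increase suction while recording current and pressure. Plotting the fraction of maximal current against pressure gives the activation midpoint. For patches of similar size and curvature, that midpoint will lie at weaker suction in the thinner membrane. She should go ahead with the 16-carbon lipid.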